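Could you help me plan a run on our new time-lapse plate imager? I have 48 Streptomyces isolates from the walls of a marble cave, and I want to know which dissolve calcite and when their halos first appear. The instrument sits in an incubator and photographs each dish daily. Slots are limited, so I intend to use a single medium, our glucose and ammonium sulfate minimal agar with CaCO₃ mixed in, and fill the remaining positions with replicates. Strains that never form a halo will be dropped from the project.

Use those replicate slots for a sugar-free medium, and make it your primary screen. On minimal agar, glucose can stop cave Streptomyces from clearing carbonate even while they grow well. You could collect weeks of consistent images and then discard most of your dissolvers.

1. Prepare the primary agar with 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃ per litre. I have replaced your ammonium sulfate because growth on it can itself acidify the plate. State the nitrogen source when you write up.

2. Prepare the same agar with 5 g/l glucose, since a few isolates may clear only when given sugar.

3. If slots remain, include 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. On this base sugar tends to promote clearing, so sacrifice the sugar-free version first.

4. Spot all 48 isolates on each medium and load uninoculated dishes of each as references. Image for four weeks at 28°C, logging growth, clearing and the first day of clearing separately.

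5. Calculate the positive fraction for each medium. Then divide the number positive on any medium by 48, and present that as a lower bound.

6. Within the minimal pair, count strains that clear only without glucose and strains that clear only with it. The larger group tells you which way sugar acts in your collection. Do check, because the evidence for suppression is limited and its mechanism is unknown.

7. Drop no strain until it has been tested on the sugar-free minimal agar. If a glucose dish stays cloudy, remove the sugar before considering a higher dose. Label the remaining negatives as having no detectable dissolution on the media you name.

Your images will show what these strains can do in culture, but they cannot establish that the strains dissolve the cave walls.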